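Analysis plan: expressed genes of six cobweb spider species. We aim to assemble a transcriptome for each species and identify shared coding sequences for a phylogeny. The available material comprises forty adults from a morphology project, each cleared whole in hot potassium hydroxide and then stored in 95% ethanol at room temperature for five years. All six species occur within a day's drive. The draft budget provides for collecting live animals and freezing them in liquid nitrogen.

Source of RNA. Stored spiders deserve a trial before fieldwork when they went into ethanol with their tissues intact. Cobweb and huntsman spiders kept that way for years, in 95% ethanol at room temperature, can yield RNA, and extracts of good quality provide thousands of shared single-copy genes.

Our forty adults were cleared in hot potassium hydroxide before storage. That treatment dissolves soft tissue and hydrolyzes RNA, leaving essentially cuticle. Neither later storage nor cDNA amplification can restore those transcripts, so we will run no trial extractions on them and will retain them as identification references.

Procedure. We will collect adults of each species, set aside vouchers and freeze the rest in liquid nitrogen. We will extract total RNA, check it by capillary electrophoresis and sequence cDNA libraries. After assembly, we will remove prey and microbial transcripts, assess completeness against conserved arachnid genes and assign single-copy orthologs. Alignments of at least 200 amino acids with no more than 50% missing data will enter the phylogeny.

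The collecting budget stands as drafted, and all transcriptomes will come from new animals.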